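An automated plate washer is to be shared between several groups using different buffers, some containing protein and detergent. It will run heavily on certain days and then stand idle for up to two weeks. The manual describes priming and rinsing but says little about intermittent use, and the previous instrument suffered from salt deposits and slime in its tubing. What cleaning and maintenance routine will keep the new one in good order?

Make every user flush the washer with water after their run, and store it clean and drained during long gaps. Salt deposits come from buffer drying in the manifold, and slime from microbes growing in standing liquid, especially with protein or Tween present.

1. Before each run, prime with fresh buffer and wash a dummy plate, checking that all wells fill and empty evenly.
2. Between buffers, prime with deionised water so that they never mix in the lines.
3. At the end of each day, flush every channel used with about 500 mL of deionised water. Leave it filled with water overnight, wipe the carrier and empty the waste.
4. Weekly during use, and after heavy protein loads, soak the lines in warm enzymatic detergent, such as 1% Tergazyme, for 20 to 30 minutes. Rinse with at least a litre of water.
5. Monthly, follow that cleaning with a disinfectant the manufacturer permits, typically 0.1 to 0.5% sodium hypochlorite for 10 to 20 minutes. Rinse thoroughly, since bleach corrodes steel and interferes with HRP assays. If bleach is prohibited, 70% ethanol is the usual alternative. Empty and rinse the waste bottle first, because bleach must never meet acid, azide or alcohol.
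6. Before more than three idle days, clean, disinfect, rinse and prime with air until empty. If the manufacturer requires wet storage, use 20% ethanol where compatible.
7. On restarting, flush with water and weigh a plate before and after dispensing. At 300 µL per well, 96 wells should gain about 29 g. Clear blocked pins with the supplied stylet and warm water.

Give each group its own bottles, washed and dried between batches and never topped up. Inspect filters and seals monthly, and replace any slimy tubing, since established biofilm rarely clears. Keep a log and make one person responsible for shutdown, because users seldom know that theirs is the last run for a fortnight.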